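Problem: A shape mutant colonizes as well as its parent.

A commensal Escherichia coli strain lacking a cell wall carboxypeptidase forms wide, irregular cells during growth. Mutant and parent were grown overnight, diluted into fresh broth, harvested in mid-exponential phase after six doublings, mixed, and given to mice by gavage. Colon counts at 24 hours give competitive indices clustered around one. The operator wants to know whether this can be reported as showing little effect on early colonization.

The cells were harvested in mid-exponential phase, so the mutant entered the mice in the state in which it is misshapen. A neutral result deserves suspicion when a shape mutant is dosed straight from an overnight culture. Some such mutants regain normal form in stationary phase and may pass through stresses such as bile before they divide again, hiding a large defect. Here the overnight culture was only a starter, left behind six doublings before dosing. That explanation does not apply, and the usual analysis can go ahead.

1. Take the input ratio of mutant to parent from the plate counts of the gavage mixture. Use colonies because wide cells can give a different viable count per unit of optical density.

2. Take the output ratio for each mouse from plates with countable numbers of both strains, correcting for dilution.

3. Calculate each animal's competitive index as CI = output ratio / input ratio.

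4. Take log10 of each CI, and calculate the mean and its 95% confidence interval, treating each mouse as one observation.

5. Raise 10 to the power of the mean and of each limit to obtain the geometric mean CI and its interval.

6. Read the lower limit to see how large a defect remains plausible. A narrow interval around one supports a small contribution at most, whereas a wide one means the estimate is imprecise.

7. Report the CI with the medium, inoculum phase, tissue, and sampling time.

If the interval is narrow, write: "With exponential-phase inocula, the deletion had little effect on colonization of the mouse colon at 24 hours." There is no need to repeat the experiment to support that sentence. An abnormal shape does not always carry a colonization cost, although this result does not address longer persistence or other hosts.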